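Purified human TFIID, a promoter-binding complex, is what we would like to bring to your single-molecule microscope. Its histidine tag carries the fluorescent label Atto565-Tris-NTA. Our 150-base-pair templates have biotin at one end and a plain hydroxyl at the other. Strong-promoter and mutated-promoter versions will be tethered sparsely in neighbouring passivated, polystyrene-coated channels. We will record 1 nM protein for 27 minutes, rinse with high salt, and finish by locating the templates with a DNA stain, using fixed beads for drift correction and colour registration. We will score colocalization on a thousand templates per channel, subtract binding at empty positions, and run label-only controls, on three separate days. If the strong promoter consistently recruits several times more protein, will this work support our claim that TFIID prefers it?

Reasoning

TFIID can bind DNA without a promoter, and a 150-base-pair template offers both flanking sequence and a free end. Those sites lie within about 50 nanometres of each other, so ordinary colocalization will not separate them. However, both templates have the same length and ends. If that shared binding contributes one unit and the strong promoter adds four, we see a fivefold preference, whereas four shared units reduce it to twofold. End binding would therefore tend to shrink the contrast, and could hardly explain a severalfold excess.

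The label deserves a look because Tris-NTA holds the histidine tag noncovalently. Its three chelating groups make the attachment tight, but some dye could still dissociate or bleach over 27 minutes at 1 nM protein. We would then undercount complexes and underestimate their lifetimes. With the same preparation and imaging in both channels, those losses should not favour the strong promoter, and our claim needs no absolute occupancy or lifetime. The label-only controls cover dye binding to DNA by itself.

Could one channel simply be stickier? Protein can adsorb to imperfectly passivated polystyrene, but subtracting binding at empty positions measures that background within each channel. Sparse tethering limits chance overlaps, and the beads keep positions aligned. A thousand templates also keeps counting noise modest, since even 50 occupied sites would carry only about 14 percent uncertainty. An accidental surface difference is unlikely to produce the same large, DNA-localized excess on three days.

Finally, we should consider whether mapping the templates afterwards biases the count. The stain arrives after recording, so it cannot alter recruitment. High salt removes protein that might obstruct staining while leaving the biotin attachment and duplex intact. Occasional template loss should be similar for both versions.

None of these risks undermines the comparison, so we should go ahead as planned. A consistent severalfold excess would give us good confidence that TFIID prefers the strong promoter to its mutated counterpart under these conditions.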